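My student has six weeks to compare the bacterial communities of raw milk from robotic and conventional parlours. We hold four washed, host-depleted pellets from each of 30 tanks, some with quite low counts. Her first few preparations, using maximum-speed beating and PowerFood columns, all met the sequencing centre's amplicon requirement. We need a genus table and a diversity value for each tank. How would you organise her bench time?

Spend the first week on lysis. Meeting a yield requirement says little about representation: beads alone can leave staphylococci and streptococci undercounted and Shannon diversity too low.

Her working protocol should begin with 30 minutes at 37 °C in 450 µL MBL plus mutanolysin (100 U) and lysozyme (fix this at 25 µg/mL final, as the published dose is ambiguous). Proteinase K follows (10 µL, 12.5 mg/mL, 30 minutes, 55 °C). She then heats to 70 °C for 10 minutes, beats and purifies.

Have her sequence two checks first. One selects the beating programme: a single 10-second pulse at 4 m/s versus six 30-second pulses at 6.5 m/s, applied to a digested whole-cell standard containing Staphylococcus, Streptococcus, Corynebacterium and Gram-negatives. The closer match to its known makeup wins, even if it is the milder one.

The other tests the enzymes locally, because reports are mixed. Using spare pellets from one tank, two digested and two not, compare genus proportions and exp(−Σ p ln p), where p is each taxon's proportion.

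Then process every tank identically, with the fewest PCR cycles that reliably amplify the weakest.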